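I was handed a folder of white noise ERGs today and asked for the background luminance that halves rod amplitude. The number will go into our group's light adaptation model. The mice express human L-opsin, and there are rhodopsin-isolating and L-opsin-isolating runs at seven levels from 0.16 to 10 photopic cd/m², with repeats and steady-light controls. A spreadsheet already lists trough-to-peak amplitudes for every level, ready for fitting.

My fit only means something if every amplitude describes the same kind of waveform. From around 2.5 to 10 cd/m², the rhodopsin response can become a negative copy of the cone response, nearly as big. The spreadsheet would have treated its inverted P1 as a rod trough. That could create a false plateau or rebound and shift my half-amplitude estimate.

So I will go back to the traces and settle polarity first. I need impulse responses computed against pigment excitation, since an LED reference could flip them. I will compare each with the steady-light noise, then calculate signed r against the dimmest rod response and the negated L-opsin response at its own luminance. Other labs' findings are mixed, so these comparisons must decide my cutoff.

I will remeasure and fit only the rod-shaped levels. Reversed ones get their own plot, unflipped, and contribute no zeros. I will also check the repeats, especially near 2.5 cd/m². If the remaining points cannot constrain the halving luminance, I will say so and request more dim levels.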